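Nuclei carrying AZDye 488 on the DNA replication label EdU still glow after a bath of lithium borohydride. That bath bleaches similar dyes on antibodies between rounds of staining, so microscopists may wrongly consider the channel empty. Why this signal persists is unknown.

Coral algae offer another unexplained survival. Formalin kills them, yet those alive at fixation reportedly go on excluding trypan blue, while those already dead turn blue. Preserved samples can therefore still be scored for viability. In neither case does a treatment's reputation tell you what remains detectable.

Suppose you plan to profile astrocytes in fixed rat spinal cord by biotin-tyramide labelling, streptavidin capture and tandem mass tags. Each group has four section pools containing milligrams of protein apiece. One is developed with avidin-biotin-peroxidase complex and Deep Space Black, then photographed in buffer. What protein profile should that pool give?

Like bleach or fixative, the stain seems to end a sample's usefulness, while the anchored biotin may persist as those readouts do. Expecting only background could waste a quarter of your replicates. In mouse brain, sections stained this way remain usable and resemble unstained ones after hot SDS lysis, probably because avidin denatures. Suspect the same of rat cord, but verify it:

1. Prepare matched stained and unstained pilot pools, including no-primary controls.
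2. Sonicate separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Heat for an hour at 99 °C.
3. Equalize input and capture at 2% SDS.
4. Compare total signal before normalization, and inspect clustering.
5. Keep stained pools as replicates if their differences fall within the scatter among unstained pools.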